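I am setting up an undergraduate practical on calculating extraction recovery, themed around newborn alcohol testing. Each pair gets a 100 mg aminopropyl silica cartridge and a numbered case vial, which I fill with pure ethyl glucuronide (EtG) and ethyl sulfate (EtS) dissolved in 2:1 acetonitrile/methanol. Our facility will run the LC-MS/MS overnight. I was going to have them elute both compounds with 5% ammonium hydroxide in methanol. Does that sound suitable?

Yes, keep your eluent. It causes trouble with real meconium, whose interferences bind to the cartridge and then emerge with both markers. That is when you would take EtS off with ammonia in acetonitrile, wash with 1% formic acid in methanol and recover EtG at 3%. Your case vials hold pure compounds in solvent, so those extra operations would have nothing to remove.

Have the students prepare the bed with 1 mL methanol followed by 1 mL of 1% aqueous formic acid. They should apply a measured aliquot, rinse with 1 mL methanol and pull air through for 3 minutes. Both compounds can then be collected in 1 mL of your freshly mixed eluent, blown down under nitrogen at 50 °C and taken up in 100 µL of 0.1% aqueous formic acid.

Each pair should also dry and redissolve an equal aliquot that bypasses the cartridge. Percent recovery is 100 times the extracted peak area divided by this reference area. Expect nearly complete recovery, and remind the class that it says nothing about cleanliness with real specimens.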